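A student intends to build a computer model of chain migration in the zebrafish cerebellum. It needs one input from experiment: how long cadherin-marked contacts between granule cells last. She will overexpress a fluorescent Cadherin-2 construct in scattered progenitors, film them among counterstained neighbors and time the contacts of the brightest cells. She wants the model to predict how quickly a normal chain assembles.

Question 1. How could her construct distort the prediction?

It could supply timings from cells unable to form chains. High levels of Cadherin-2 with an ectodomain deletion and an intact tail cause exactly that failure. Tagged full-length protein is also said to arrest migration, on scant evidence.

Question 2. What should she express?

She should remove EC2–EC4, substitute mCherry for the tail and keep the rest, inducing by heat shock as migration starts. This reporter lets bright cells migrate and co-immunoprecipitates with tagged full-length cadherin in cultured-cell extracts. She makes both changes because neither has been demonstrated to work singly.

Question 3. When may the timings enter her model?

They may enter once bright cells match non-expressing neighbors in departure, chain formation and direction, with a dominant-negative control showing the contrast. Ordinary speed and elongation also occur in solitary wanderers lacking Cadherin-2. She should confirm association and colocalization with tagged intact protein too. Because reporter clusters may differ from native ones, she should time the contacts by their membranes and fit those durations.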